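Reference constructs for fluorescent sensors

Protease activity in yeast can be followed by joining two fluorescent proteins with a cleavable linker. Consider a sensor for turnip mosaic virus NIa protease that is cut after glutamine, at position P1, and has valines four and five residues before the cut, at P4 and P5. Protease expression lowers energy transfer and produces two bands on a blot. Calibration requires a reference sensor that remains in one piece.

Changing only glutamine to alanine may leave this sensor cleavable. The alanine probably serves as P1′, just after a new cut one residue upstream, while the P5 valine becomes P4. Always slide the cut one or two residues each way along the mutant, looking for valine at P4 with alanine, serine, glycine or threonine at P1′. Because the upstream register fits here, change both P2 and P1 to alanine and rescan. Evidence for this remedy is limited, so confirm that blots detecting both ends show no fragments.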